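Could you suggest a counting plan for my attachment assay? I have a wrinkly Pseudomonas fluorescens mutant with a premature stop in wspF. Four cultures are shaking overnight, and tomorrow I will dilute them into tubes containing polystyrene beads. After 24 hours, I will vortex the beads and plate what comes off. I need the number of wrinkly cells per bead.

Plate each inoculum tomorrow as well as each bead harvest, dispersing clumps first, and count smooth and wrinkly colonies separately. Plan for roughly a fifth to two-fifths of bead colonies to be smooth. Variants that make less of the costly matrix probably spread during the overnight, and beads do not exclude them, so a total count would overstate your answer. That range rests on limited evidence, so calculate smooth / (smooth + wrinkly) for both samples from every culture. Report those fractions beside total and wrinkly colony-forming units per bead, each calculated as colonies × dilution factor × recovery volume / plated volume.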